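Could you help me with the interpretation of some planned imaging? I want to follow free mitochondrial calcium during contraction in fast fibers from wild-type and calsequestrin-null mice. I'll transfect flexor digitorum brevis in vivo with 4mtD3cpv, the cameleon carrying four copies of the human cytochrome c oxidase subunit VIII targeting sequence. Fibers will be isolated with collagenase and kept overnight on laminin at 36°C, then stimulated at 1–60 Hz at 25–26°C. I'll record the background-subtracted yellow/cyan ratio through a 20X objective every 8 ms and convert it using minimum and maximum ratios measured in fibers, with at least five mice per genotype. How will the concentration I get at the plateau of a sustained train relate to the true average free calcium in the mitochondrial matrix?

Let's follow the sensor first. It is made in the cytosol and imported over the days after transfection. Any left outside would see the large contraction transient, and our 20X objective would blend that signal in. How much would it take? If matrix sensor were 40% occupied and a stray 5% were saturated, we would read 43%, overestimating calcium by roughly 13%. A twofold error would need over a quarter outside. Four targeting sequences make that unlikely, and the import machinery is well conserved between human and mouse. Mitochondria sit beside the release sites, but imported sensor is separated from them by the inner membrane. A substantial stray pool would show up as diffuse fluorescence and a fast component tracking the cytosolic transient.

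Now we follow the fiber. It is dissociated, rests overnight, cools and then contracts. Intact fibers from this muscle generally tolerate that well, and the cooler recording temperature helps the heat-sensitive null fibers. Ratioing cancels most movement, and brief trains should shift matrix pH too little to dominate the signal. Null fibers may deplete their stores and show a sagging response, but that would be real physiology.

Finally, can the sensor keep up and stay in range? It responds much more slowly than our 8 ms sampling, which blunts individual twitches, but it catches up during a sustained plateau. With a dissociation constant of roughly 0.6 µM, it would underestimate the average if many mitochondria reached several micromolar, so we check that the plateau sits comfortably below our measured maximum.

Within that range, we expect the plateau value to approximate the true average free matrix calcium in both genotypes, without a large bias from extramitochondrial signal. Its absolute scale depends on the dissociation constant and cyan-channel correction used in the conversion, so the genotype comparison will be firmer than the exact concentration.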